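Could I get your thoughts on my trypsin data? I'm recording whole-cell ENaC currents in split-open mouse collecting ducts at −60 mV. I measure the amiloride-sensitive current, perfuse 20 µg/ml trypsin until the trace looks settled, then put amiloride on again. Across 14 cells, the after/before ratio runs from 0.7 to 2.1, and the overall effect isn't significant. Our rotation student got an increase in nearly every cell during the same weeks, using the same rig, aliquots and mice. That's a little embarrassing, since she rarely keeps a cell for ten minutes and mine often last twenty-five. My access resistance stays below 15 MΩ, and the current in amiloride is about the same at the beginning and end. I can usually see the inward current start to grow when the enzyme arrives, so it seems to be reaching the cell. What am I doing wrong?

I suspect you are waiting too long. At this trypsin concentration, the current usually peaks within three to five minutes and then declines, probably through channel degradation, so a settled trace underestimates activation. Your student's shorter recordings may force her to measure near the peak. The initial rise suggests that the enzyme works, and your stable access and amiloride currents argue against a failing recording.

You can check this with existing traces. Plot the ratio against time in trypsin for both sets of cells. If I'm right, yours will fall with time and overlap hers at short intervals. Then remeasure every cell three minutes into trypsin, subtracting the current in amiloride.

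For new recordings, fix the schedule in advance, after checking when your preparation peaks. Fully wash out and reapply amiloride about every two minutes throughout, starting trypsin after two baseline cycles. Divide the amiloride-sensitive current three minutes into trypsin by that one minute before it. Collecting duct currents can also creep up without enzyme, inflating this ratio, so interleave vehicle controls on the same schedule and subtract their mean ratio from each treated cell's. Expect only a modest effect in wild-type mice. Holding near the reversal potential between brief steps to −60 mV also limits sodium loading and feedback inhibition.

If timing doesn't explain the difference, swap tubule preparations with her for a day. Heavier digestion could be activating your channels beforehand, leaving less for trypsin to do.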